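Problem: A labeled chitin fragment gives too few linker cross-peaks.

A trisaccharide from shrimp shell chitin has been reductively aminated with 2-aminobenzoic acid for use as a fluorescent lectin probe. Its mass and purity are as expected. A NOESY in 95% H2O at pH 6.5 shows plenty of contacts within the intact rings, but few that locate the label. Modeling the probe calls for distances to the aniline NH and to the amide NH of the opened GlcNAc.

Extend the pH screen to about 10, recording 1D spectra from pH 6 with finer steps above 8.5. Generic exchange rates point to 7.5 to 8, but protonation probably still broadens the aniline NH there, and the amide can survive above 9. Try 9.4 as your leading candidate, although that value comes from one hyaluronan derivative and needs testing on chitin. Repeat the NOESY where the weaker NH signal is best. Apply the structure near neutrality only if proton and carbon shifts barely differ from those at pH 6.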